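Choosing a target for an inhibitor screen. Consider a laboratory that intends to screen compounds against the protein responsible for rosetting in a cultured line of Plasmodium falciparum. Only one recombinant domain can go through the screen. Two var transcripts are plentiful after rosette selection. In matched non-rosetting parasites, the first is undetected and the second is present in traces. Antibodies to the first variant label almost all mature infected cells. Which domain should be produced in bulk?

These data cannot settle the choice. An exclusive, widely stained variant can be a bystander while one transcribed weakly in non-rosetting parasites mediates rosetting. Although known from only one cultured line, this would send the whole screen after the wrong protein. Prepare both NTS-DBLα domains on a small scale and measure their binding to uninfected erythrocytes. Compare IgG against each for rosette disruption, alongside irrelevant and non-immune IgG. If neither antibody blocks, rely mainly on binding. Scale up the domain that these assays support, preferring one for which binding and disruption agree.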